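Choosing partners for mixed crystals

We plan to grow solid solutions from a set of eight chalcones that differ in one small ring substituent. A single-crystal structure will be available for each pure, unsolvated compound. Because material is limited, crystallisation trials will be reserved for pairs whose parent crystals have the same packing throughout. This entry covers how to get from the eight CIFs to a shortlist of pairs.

The shortlist depends on isostructurality, which neither usual test proves alone. XPac can report 3-D similarity from alternate molecules, since that subset repeats in three dimensions whatever lies between. With molecules as elongated as chalcones, Mercury's default 15-molecule cluster can match within one double layer although the layers stack differently.

1. Run XPac with default settings on corresponding core atoms. Inspect each 3-D match to confirm that it includes every molecule, as the label does not guarantee this.
2. In Mercury's Crystal Packing Similarity tool, allow molecular differences so that the analogues can be compared. Overlay 20 molecules with tolerances of 20% on distances and 20° on angles.
3. Confirm by eye that molecules superimpose beyond a double layer, since these are the ones that test the stacking. If the cluster does not reach that far, use 30 and look again. Larger molecules may overwhelm a desktop computer.
4. Examine borderline matches and near misses, as unsuitable cutoffs can cause either. View the unmatched molecules, rejecting clear differences and reassessing near misses at slightly looser tolerances.
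5. Compare the cells in a common setting and investigate any doubled axis, which may signal a different repeat.
6. Record the atoms, tolerances, number matched and root-mean-square deviation so that others can repeat the comparison.

Is this sure to work? No. XPac and 20-molecule overlays broadly agree for single-component chalcones with small substituents, but the pairing has not been shown to give fewer false matches than either default test, and even 30 molecules may not always suffice. To check a match, run 15, 20 and 30 at fixed tolerances beside a known isostructural pair, which should match throughout.

Shortlist a pair when XPac skips nothing and a complete overlay visibly holds beyond a double layer. Leave off pairs that share only a layer or subset.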